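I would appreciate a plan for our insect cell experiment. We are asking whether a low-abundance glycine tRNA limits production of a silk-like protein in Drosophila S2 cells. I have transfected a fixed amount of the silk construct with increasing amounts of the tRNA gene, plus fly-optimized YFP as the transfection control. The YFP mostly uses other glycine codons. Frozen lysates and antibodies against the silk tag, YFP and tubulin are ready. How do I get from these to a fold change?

Treat both the silk protein and YFP as things that might have changed. A codon table cannot clear YFP, because raising a scarce tRNA can increase a reporter that hardly contains its assigned codon. Optimized GFP behaves this way with tRNA-Thr(UGU) in human HEK293 cells. Whether that extends to your glycine tRNA in flies is unknown, but any rise in YFP would shrink the silk/YFP ratio by the same factor.

1. Blot for all three proteins and stain for total protein. Confirm that tubulin tracks the stain at every dose, or use the stain itself.
2. Divide silk by tubulin, then express each dose relative to the sample with no added tRNA. This is your main result.
3. Give YFP the same treatment and plot it alongside.
4. Repeat the titration without silk, which could itself influence YFP, and include an unrelated tRNA in separate wells.
5. Average independent transfections, and measure plasmid uptake if you suspect delivery varies with dose.

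YFP qualifies as a transfection control only if its measured curves are level.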